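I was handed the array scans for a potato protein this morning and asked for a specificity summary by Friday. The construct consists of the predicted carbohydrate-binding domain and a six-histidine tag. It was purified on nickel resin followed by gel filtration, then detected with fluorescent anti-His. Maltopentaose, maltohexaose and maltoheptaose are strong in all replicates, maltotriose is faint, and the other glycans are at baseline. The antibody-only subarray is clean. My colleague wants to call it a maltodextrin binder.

The usual first move is to subtract background, rank the spots and take the top ones as the domain's ligands. Is there any reason I shouldn't?

A run of long maltodextrins would worry me if the protein were fused to maltose-binding protein. That tag binds these very spots and can stay on them through 10 mM maltose. In that case I would ask for a repeat with 10 mM maltotriose in the incubation and 1 mM in the washes, and for a differently tagged version to settle starch binding.

But this construct carries only six histidines, and detection is through those histidines. No MBP is attached to supply a second sugar site, and the antibody binds nothing by itself. Adding maltotriose would merely risk inhibiting the activity I have been asked to describe.

I'll do the standard analysis, then, and plot the corrected means with their replicate spread against chain length. My summary will agree with my colleague that the domain binds maltodextrins and favors the longer ones on this array.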